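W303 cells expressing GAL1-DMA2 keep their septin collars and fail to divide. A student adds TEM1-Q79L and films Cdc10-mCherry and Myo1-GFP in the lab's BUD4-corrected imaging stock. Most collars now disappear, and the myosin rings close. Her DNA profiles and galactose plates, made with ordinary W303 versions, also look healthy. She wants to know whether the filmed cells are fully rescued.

Movies record septin clearance and constriction, a returning 1C peak requires separation, and colonies require only eventual proliferation. These observations describe one rescue only if they share a genotype. Hers do not, because ordinary W303 truncates the septin stabilizer Bud4. Hyperactive Tem1 restores clearance and growth with either allele, but division by cytometry only with the truncation. Using corrected strains throughout would therefore understate suppression.

It follows that BUD4 must vary. Build control, defect, suppressor and combined strains with each allele. Confirm the defect in both backgrounds, score clearance, constriction, division and growth separately within each, and then compare.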